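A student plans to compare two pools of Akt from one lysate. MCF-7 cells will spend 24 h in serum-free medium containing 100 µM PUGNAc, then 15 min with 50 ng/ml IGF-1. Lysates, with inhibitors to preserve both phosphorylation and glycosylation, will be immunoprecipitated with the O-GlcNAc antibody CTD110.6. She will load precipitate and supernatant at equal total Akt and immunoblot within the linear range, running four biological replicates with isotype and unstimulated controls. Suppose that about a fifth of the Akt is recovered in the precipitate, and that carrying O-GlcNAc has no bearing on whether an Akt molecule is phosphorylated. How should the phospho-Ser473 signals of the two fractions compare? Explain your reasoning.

Let's follow 1,000 Akt molecules. PUGNAc lets O-GlcNAc accumulate, then IGF-1 drives Ser473 phosphorylation on, say, 40%. If PUGNAc dampens signalling overall, that percentage falls for both pools together. At lysis the inhibitors preserve both marks, and anything lost with the debris is missing from both fractions.

The antibody now takes 200 molecules. Since the marks are independent, we expect 80 to be phosphorylated, leaving 320 among the 800 in the supernatant. Both pools are at 40%. Some glycosylated Akt will escape capture or wash away, but it carries the same proportion of phosphate, so neither ratio moves.

Could Akt reach the beads by sticking, or by riding on a glycosylated partner? To matter, that route would have to supply much of the precipitate and favour one phosphorylation state. Nothing here suggests that, and the isotype control checks sticking. Elution also releases antibody, but CTD110.6 is an IgM, whose heavy chain runs at roughly 75 kDa, above Akt at 60 kDa.

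Finally, we load equal total Akt, which cancels the fourfold difference in pool size. We should therefore see equal phospho-Ser473 signals, a ratio of about one, with both raised above their unstimulated controls.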